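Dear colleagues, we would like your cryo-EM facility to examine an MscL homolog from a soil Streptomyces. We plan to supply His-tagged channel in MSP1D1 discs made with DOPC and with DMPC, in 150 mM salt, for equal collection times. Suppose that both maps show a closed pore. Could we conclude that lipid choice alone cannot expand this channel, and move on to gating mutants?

That inference treats two conditions as the strongest available test, on the strength of measurements made in a different geometry. In a broad membrane, a thinner bilayer does favor a flatter protein. In a patch whose perimeter is fixed, the forces may also depend on how fully it is packed, so the most promising lipid on paper may do nothing.

Both your samples would be patches of this sort, and neither need be pulling on the channel. Two closed maps would show only that it is closed in those two preparations. You could abandon a wild-type structure that was within reach.

Indeed, your argument would give the wrong answer for E. coli MscL. It is closed in both of your lipids, yet expands in discs of DSPC, which is longer, saturated and thicker in bulk. Why remains unsettled, as does whether homologs respond alike.

Please try DSPC before making mutants. Solubilize it in 20 mM cholate and 0.05% DDM, combine channel, scaffold and lipid near 1:1:80, and incubate for 40 minutes at room temperature, about 30 degrees below its melting point. Remove detergent overnight at 4 °C. Then compare it with your DOPC discs by DEER or hydrogen-deuterium exchange, and send it for imaging if distances reproducibly shift away from closed or uptake rises around the pore entrance.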